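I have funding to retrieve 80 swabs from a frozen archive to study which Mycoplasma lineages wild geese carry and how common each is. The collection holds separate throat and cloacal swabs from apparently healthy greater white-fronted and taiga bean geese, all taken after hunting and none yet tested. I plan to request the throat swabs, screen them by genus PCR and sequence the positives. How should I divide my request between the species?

The site matters more than the split. In hunted geese of both species, throat swabs miss nearly all the carriers that cloacal swabs pick up, so you would have almost nothing to sequence, and carriage would seem rare. The organisms may live mainly in the cloaca and reproductive tract, or throat swabs from shot birds may gather too little material.

For any other species you add, screen both sites in 15–20 birds first. For these two, request 40 cloacal swabs each, screen them by genus-specific 16S rRNA PCR, and sequence the positives.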